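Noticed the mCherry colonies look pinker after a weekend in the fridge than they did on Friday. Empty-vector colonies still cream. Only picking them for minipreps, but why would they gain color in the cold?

Most likely, mCherry that was already made finished maturing. Its chromophore forms through slow, oxygen-dependent chemistry that continues at 4 °C, so the color catches up after growth stops. The protein is also stable, and the cells are no longer diluting it by dividing. This is normal, and the cream empty-vector colonies support the color being mCherry.

A weekend in the fridge is fine for minipreps. Pick a well-isolated pink colony into 3 to 5 mL of LB with antibiotic and shake overnight at 37 °C. Don't worry if the fresh culture looks paler than the plate, as the color is usually easier to see in the pellet.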